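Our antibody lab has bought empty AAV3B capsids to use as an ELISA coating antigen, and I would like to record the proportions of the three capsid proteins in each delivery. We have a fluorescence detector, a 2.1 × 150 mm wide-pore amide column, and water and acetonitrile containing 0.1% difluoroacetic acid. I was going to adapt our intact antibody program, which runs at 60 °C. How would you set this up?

Turn the column oven down to 25 °C for your first run, and let VP1/VP2 resolution decide the final temperature. Your column works by HILIC, in which partitioning into a water-rich layer is thought to release heat, so warming reduces retention. With AAV2, running at 60 °C can push enough VP1 signal into the VP2 window to cut their apparent ratio by about half and swap their ranking. The trace can still have three peaks with very consistent areas. Support for this is limited even in AAV2, so you need to establish how AAV3B behaves.

For a starting program, load in 85% acetonitrile and elute at 0.1 mL/min with a 21-minute slope from 64.5% to 58.5%. Leave extra time, because a cool column holds proteins longer.

The expected order is VP3, VP1 and VP2, although you should confirm it by mass for your serotype. Keep any small peak between VP3 and VP1 out of the VP1 area, as it is likely to be modified VP3.

Next, inject a single delivery at 25, 45 and 60 °C. Compare the valley between VP1 and VP2, check total area for recovery, and run blanks for carryover. If the two proteins trade area while their sum stays nearly level, they are overlapping. A steady VP3 value offers no reassurance about them.

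At the best setting, use copies = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A as the area and W as the number of tryptophans in each AAV3B protein. This approximate weighting only helps once the peaks are separated.

Finally, have a sample checked by deconvoluted intact mass spectrometry. Add the extracted ion areas for all forms of each protein and normalize to 60, treating both detectors' results as estimates. Where overlap persists and that check is unavailable, log VP1 and VP2 as one quantity.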